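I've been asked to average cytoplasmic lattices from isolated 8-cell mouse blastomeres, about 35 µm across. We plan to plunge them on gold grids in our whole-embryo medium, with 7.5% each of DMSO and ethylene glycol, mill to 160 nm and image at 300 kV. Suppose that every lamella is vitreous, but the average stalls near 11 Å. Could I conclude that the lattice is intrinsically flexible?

That would assume the preparation isn't limiting, yet one ingredient was dosed for a much bigger specimen. When a protective additive is inherited like this, any surplus tends to stay, because the usual test only detects a shortage. Enough and far too much both pass.

My test is the absence of crystalline ice, and my additive is cryoprotectant meant for an 80 µm embryo. It narrows the contrast between protein and solvent, so my particles would probably align less accurately. Misalignment blurs an average much as flexibility does, and I could end up attributing to the lattice something that belongs to the medium. I can't say how much resolution is at stake, but the conclusion wouldn't be safe.

These blastomeres vitrify reliably in 2.33% of each, about a third of our dose, while 1.75% is insufficient. I'll give them 3 minutes at 1.75% of each in KSOM, then 3 minutes at 2.33%, and plunge them well spaced. On our freezer I'll try concentrations on either side, compare contrast at matched thickness and defocus, and collect at the lowest dose that stays reliably vitreous.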